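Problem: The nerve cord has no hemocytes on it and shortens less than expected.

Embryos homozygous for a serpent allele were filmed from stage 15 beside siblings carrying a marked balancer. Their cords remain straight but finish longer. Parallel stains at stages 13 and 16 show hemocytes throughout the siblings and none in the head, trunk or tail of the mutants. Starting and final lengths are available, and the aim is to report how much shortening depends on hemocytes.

The empty head is the informative detail. A cord without hemocytes can mislead when the cells have merely been prevented from migrating, as happens with dominant-negative Rac. They then remain at the front of the embryo and load it with collagen IV. The accompanying gut herniation, cord deformation and near arrest of condensation exaggerate the need for hemocytes.

Here the cells are missing everywhere, both before and during condensation. There is no trapped population to misplace collagen, so the ordinary comparison with siblings is appropriate.

Action: For each embryo, subtract final cord length from initial length and divide by initial length to obtain S. Average within each genotype and report 1 − S(mutant)/S(sibling). Use matched ages, and examine the first three hours of rapid shortening separately from the roughly nine slower hours that follow. Record any gut or cord damage as usual, and analyze affected embryos separately.

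Describe the result as the share of shortening lost without hemocytes. It does not isolate collagen's role, because functions such as corpse clearance are also lost.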